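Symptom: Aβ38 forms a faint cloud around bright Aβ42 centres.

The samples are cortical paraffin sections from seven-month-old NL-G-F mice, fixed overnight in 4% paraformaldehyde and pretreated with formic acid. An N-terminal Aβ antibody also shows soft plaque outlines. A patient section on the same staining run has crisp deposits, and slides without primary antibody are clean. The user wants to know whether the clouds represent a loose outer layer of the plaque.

Knock-in mouse plaques can look diffuse after paraformaldehyde and formic acid, even when human plaques and Aβ42 staining look fine. Your controls therefore cannot establish an outer layer.

Perfuse fresh animals with PBS and fix for one day in Davidson's fluid (37% formaldehyde, 95% ethanol, glacial acetic acid and water, 2:3:1:3), which gives solid plaques in this line. In a few mice, fix the opposite hemisphere in paraformaldehyde. Stain and image both identically, since the evidence is only qualitative. Clouds that vanish with Davidson's reflect preparation. Until then, report them as possibly artefactual.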